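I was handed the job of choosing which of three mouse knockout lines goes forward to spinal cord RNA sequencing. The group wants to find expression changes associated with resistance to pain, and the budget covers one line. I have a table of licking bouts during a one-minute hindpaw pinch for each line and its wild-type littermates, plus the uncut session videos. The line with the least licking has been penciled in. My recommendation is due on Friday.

My choice depends on whether low licking really means resistance. A mouse with a very strong response may shake the pinched paw so much that it licks less. If I rank on this table, I could send the most sensitive line for sequencing, and we would interpret every expression change backward.

I therefore need shaking times and behavior after release before I rank anything. I will fix my main outcomes now as shaking time under the clip, licking under the clip, and licking once it is off.

With genotypes hidden, I will score an unstimulated baseline, the pinch minute, and five minutes after release, checking on a few wild types that this outlasts their recovery. If the footage is too short, I will ask for new recordings. Marking the onset and end of each shaking and licking episode will give me durations and bout counts without trying to resolve single licks.

Should the group want one ranking number, I can offer (shaking seconds + licking seconds) / observed seconds for the pinch, counting shared time once. It has not been validated and could mask a swap, so both parts will appear beside it.

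A line that shakes more than its littermates and keeps licking after they settle is responding more strongly, and I will drop it. A line qualifies only if it responds less, substitutes no other pain behavior, and moves normally. I will check baseline footage for spontaneous shaking and licking, tally jumps and escapes, and request open-field data for signs of impairment or hypervigilance.

Behavioral competition is a likely explanation with little direct support, so I will inspect each mouse's timeline and plot its shaking against its licking. Before we pay for sequencing, I also want the direction confirmed with a second sustained stimulus, such as mustard oil. A null heat or formalin result would not settle it.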